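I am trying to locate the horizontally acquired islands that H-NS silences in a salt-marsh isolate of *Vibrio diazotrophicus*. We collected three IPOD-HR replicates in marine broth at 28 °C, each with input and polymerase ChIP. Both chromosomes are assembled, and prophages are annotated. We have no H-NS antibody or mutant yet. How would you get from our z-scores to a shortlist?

Call negative and positive domains separately, and treat the negative ones as your leading H-NS candidates. In *V. cholerae*, depleted stretches are AT-rich, carry phage and pilus genes, and overlap H-NS binding. Enriched stretches are also silent but lean toward higher GC and metabolism, so a standard caller could hand you a believable list that lacks your islands.

1. Prepare an original and an inverted copy of the scores, and smooth each at 256 bp and 512 bp.
2. Give each copy its own threshold, the 90th percentile at 256 bp. Find spans of 1,024 bp or longer whose 512 bp median clears it, and widen them while it does, halting at zero crossings.
3. Verify depletion in IPOD over input without polymerase subtraction, because that correction can manufacture dips.
4. Drop calls with high polymerase, inconsistent replicates, or scant unique input reads.
5. Shuffle domain positions, preserving lengths, to test both classes for AT richness and prophage overlap.

Retain both lists. The H-NS assignment relies mostly on cross-strain ChIP-seq overlap, so your isolate will eventually need its own binding or deletion evidence.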